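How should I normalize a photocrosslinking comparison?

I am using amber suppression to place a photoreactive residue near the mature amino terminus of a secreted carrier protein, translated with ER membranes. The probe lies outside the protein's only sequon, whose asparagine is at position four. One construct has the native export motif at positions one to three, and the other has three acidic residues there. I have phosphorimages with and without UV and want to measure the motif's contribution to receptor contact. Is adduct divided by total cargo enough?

Dividing adduct by cargo is standard, but it isolates the motif only if the constructs otherwise match. Acidic residues between the cleavage site and sequon can abolish glycosylation without affecting cleavage. The native construct can still be glycosylated, even though the receptor binds beside the site as the chain is made. Since removing a nearby glycosylation site can strengthen crosslinking, your ratio could mix two effects.

Look at the unirradiated, proteinase K-protected material on a long gel. Glycan loss would put the acidic construct about 2–3 kDa lower. Include versions of both constructs with the acceptor asparagine changed to glutamine. Comigration of the acidic construct with both indicates cleaved, unglycosylated protein. If the glutamine versions differ, add an uncleavable glutamine version to distinguish charge from failed cleavage. Confirm with Endo H, which shifts only the glycosylated species.

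Reports from different labs are mixed, and acidic substitutions do not always remove the glycan, so establish this for your cargo.

If it is lost, calculate your ratios using the two glutamine constructs, after verifying that the one with the native motif binds and is secreted. Moving the probe onto the acceptor would also eliminate the glycan.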